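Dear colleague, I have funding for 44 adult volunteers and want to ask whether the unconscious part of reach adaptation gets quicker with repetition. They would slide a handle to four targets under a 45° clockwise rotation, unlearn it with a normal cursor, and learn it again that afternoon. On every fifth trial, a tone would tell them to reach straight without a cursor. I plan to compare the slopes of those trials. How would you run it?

Replace the tone trials with two clamped exposures, each ending in an aftereffect block, and reserve half your volunteers as controls. Adults switching between aiming and probing can show faster probe growth despite a smaller aftereffect. Evidence for the faster growth is borderline and comes from looking back at data, but your conclusion should not depend on those slopes.

Count one reach to each target as a cycle. Give 10 baseline cycles without feedback and 10 with a true cursor. Then hold the cursor 15° off target for 100 cycles, telling people to ignore it and reach straight, and add 10 no-feedback cycles.

Wash out for 60 cycles. Reverse the clamp until median hand direction stays within 5° of the target for six cycles, then give at least 30 true-cursor cycles. Repeat the clamp and aftereffect blocks with identical pauses.

Compare cycles 3–7, the final ten clamp cycles and the first aftereffect cycle. Expect the second aftereffect to be roughly 3–5° smaller. Washout feedback itself suppresses adaptation, so give your 22 controls matched true-cursor practice before their first clamp, and credit prior exposure only with the difference from them.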